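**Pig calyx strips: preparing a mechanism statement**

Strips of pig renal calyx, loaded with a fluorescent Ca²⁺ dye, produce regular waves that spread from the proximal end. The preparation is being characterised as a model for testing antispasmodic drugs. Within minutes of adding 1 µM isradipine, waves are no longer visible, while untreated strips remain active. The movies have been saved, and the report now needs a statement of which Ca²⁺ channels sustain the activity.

**Action.** Run full concentration series of nicardipine, isradipine and the selective T-type blocker TTA-A2 in separate strips before naming a channel.

**Reason.** Isradipine inhibits T-type as well as L-type channels, so silence can exaggerate the L-type role. Simply switching drugs risks the reverse error, because Cav1.3 is harder to block with dihydropyridines than Cav1.2. In mouse renal pelvis, nicardipine and isradipine can give opposite verdicts at 1 µM.

**Procedure.**

1. Include a vehicle group on the same clock. Begin with tissue from three pigs per group, then calculate final numbers from the variability.
2. Apply 1 nM, 10 nM, 100 nM, 1 µM and 10 µM. Equilibrate for ten minutes before each five-minute movie. A fixed-dose run needs a ten-minute baseline and twenty minutes at 1 µM.
3. Keep proximal and distal measurements of frequency and amplitude separate.
4. Generate a kymograph along the strip. Express every wave, including incomplete ones, as 100 × its distance / the longest distance in that movie. Compare animal means.
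5. Inspect tissue movement, since a strip with no visible waves may still contract irregularly.

**Interpretation.**

- When both dihydropyridines suppress activity at submicromolar levels, L-type dependence is supported.
- When nicardipine fails and isradipine succeeds, label the waves "isradipine-sensitive". List block of Cav1.3, T-type channels or both as possibilities.
- When TTA-A2 makes waves rarer or shorter, T-type channels probably contribute, but isradipine's target remains unknown.
- When waves persist, leave L-type involvement open. A lost response to 60 mM KCl confirms active drug, but depolarised channels are more easily blocked than those in spontaneously active tissue.

**Caution.** This advice rests on limited mouse work, with both mechanisms unconfirmed. The series above will show whether the drugs disagree in pig. Muscle signals do not identify the drug's target cell, and subtype assignment requires cell-specific knockouts or dihydropyridine-insensitive mutants.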